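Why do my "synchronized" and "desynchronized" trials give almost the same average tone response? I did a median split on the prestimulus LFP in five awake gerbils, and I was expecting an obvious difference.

Most likely your median split is cutting one state in half. Awake animals can spend most of a session fairly desynchronized, and the split makes two groups regardless. Plot your index as a histogram and over time for each gerbil, and inspect twenty raw baselines from each group. If they look alike, compare the top and bottom fifths, or plot response size against the continuous index. Split within each session, so that you aren't sorting by electrode or animal.

If the baselines clearly differ, averaging may be hiding the effect. In synchronized cortex, responses can be large or small depending on slow-wave phase, leaving the mean unchanged. Compare trial-to-trial variance, and sort synchronized trials by voltage just before the tone. Do the same at tone-free times to see what the background alone contributes. Auditory responses can also peak at intermediate arousal, so look for an inverted U across five bins.

Another candidate is your response measure. Loud tones drive a robust onset peak, while state often shows more clearly afterward. Measure 10 to 50 ms and 50 to 250 ms separately, using quieter tones if you have them.

If your index is 1–5 Hz over 1–50 Hz power, it may also miss faster differences between waking states. Try numerator upper limits from 5 to 40 Hz. A wider band may not help in gerbil auditory cortex, so choose it on some trials and check it on the rest.

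If all that is flat in each gerbil, report the difference with its confidence interval. Next time, longer sessions with pupil video should capture a wider range of states.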